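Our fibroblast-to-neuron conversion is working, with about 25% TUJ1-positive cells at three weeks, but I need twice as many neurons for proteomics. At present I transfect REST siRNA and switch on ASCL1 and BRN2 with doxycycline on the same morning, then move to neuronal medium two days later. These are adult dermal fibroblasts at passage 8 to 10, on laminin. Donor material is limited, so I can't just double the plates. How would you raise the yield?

I'd first give the REST knockdown a head start. The siRNA takes a day or two to deplete the protein, so ASCL1 and BRN2 currently arrive while many neuronal genes are still repressed. Transfect two to three days before doxycycline, at around 10 to 25 nM, and repeat about five days after induction, since the effect fades within roughly a week.

Next, I'd add small molecules to the neuronal medium if you aren't using them. Start with 2 µM CHIR99021, 10 µM SB431542 and 100 to 500 nM LDN193189 for the first two weeks. Support survival throughout with 0.5 mM dibutyryl cAMP and 10 ng/mL each of BDNF, GDNF and NT-3, using gentle half-medium changes.

One 24-well plate will compare your current protocol, earlier knockdown, small molecules and both, in triplicate. Count TUJ1-positive and MAP2-positive neurons per fibroblast seeded, because the percentage can rise simply through cell death. Use your earliest passage, and if neurons are detaching, put polyornithine under the laminin.

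If that falls short, an all-in-one lentivirus carrying both factors and REST shRNAs gives sustained knockdown. Also ask your proteomics facility about SP3 preparation with DIA, which can work from a few micrograms of protein or less. Your present yield might then suffice, even after NCAM sorting to remove the unconverted cells that would otherwise dominate the proteome.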